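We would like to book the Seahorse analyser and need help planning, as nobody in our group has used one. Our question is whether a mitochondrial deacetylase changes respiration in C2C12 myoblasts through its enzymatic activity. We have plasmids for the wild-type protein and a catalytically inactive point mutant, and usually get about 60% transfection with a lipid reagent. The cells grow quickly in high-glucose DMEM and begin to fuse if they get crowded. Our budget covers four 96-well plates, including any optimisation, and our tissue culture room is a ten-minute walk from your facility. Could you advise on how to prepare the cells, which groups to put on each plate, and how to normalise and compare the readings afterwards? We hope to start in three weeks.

I'd run the Mito Stress Test, using one plate for optimisation and three for independent transfections, each comparing empty vector, wild type and inactive mutant.

1. Use the next three weeks to confirm equal expression and mitochondrial localisation, ideally with a blot for target acetylation. Keep cells at low passage and below 70% confluence.

2. On plate one, try 5,000, 8,000, 12,000 and 16,000 mock-transfected cells per well against 0.5, 1, 2 and 3 µM FCCP. Use 1.5 µM oligomycin and 0.5 µM each of rotenone and antimycin A. Choose an even, unfused monolayer and the lowest FCCP dose giving maximal respiration.

3. For the experiments, transfect in six-well dishes, reseed into the Seahorse plate at 24 hours and assay at 48. Let the cells settle for an hour at room temperature to reduce edge effects, and keep leftovers for blotting.

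4. Leave the four corners as cell-free blanks. Spread about 20 wells per group across the plate, including untransfected cells to reveal transfection stress.

5. Hydrate the cartridge overnight at 37 °C without CO2. Carry the cells over in growth medium in a warm, insulated box. Here, wash into XF DMEM at pH 7.4 with 10 mM glucose, 1 mM pyruvate and 2 mM glutamine, then incubate for 45 to 60 minutes without CO2.

6. Normalise to Hoechst-stained nuclear counts after the run, or to total protein if imaging isn't available. Subtract non-mitochondrial respiration and compare basal, ATP-linked and maximal rates.

7. Average the wells for each group on each plate, giving three biological replicates, and use ANOVA with plate as a block. Wild type differing from both vector and mutant supports a catalytic role, while both constructs shifting equally suggests a non-catalytic effect.

Your 60% transfection is workable but dilutes the effect. If you expect a subtle change, sort or select the cells first. When booking, ask for four half-day slots, with a week after the first to adjust conditions.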